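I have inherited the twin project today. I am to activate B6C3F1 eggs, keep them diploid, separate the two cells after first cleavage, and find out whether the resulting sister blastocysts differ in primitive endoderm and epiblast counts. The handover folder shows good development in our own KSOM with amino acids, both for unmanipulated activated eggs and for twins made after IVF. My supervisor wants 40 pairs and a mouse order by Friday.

Nothing in this folder was both parthenogenetic and split. That combination can mostly fail in KSOM(aa) even when each condition alone does well, so I cannot borrow either rate. Seeing both cells alive after separation will not reassure me either.

Friday's order should cover a pilot. I will begin with SAGE 1-Step, a commercial human IVF medium, and set G-TL beside it, with about 25 split parthenotes each from the same activations. I will split within five hours of cleavage and grow each cell in 75 µL in a round-bottomed 96-well plate for 72 hours, at 37°C under 6% CO₂ in air, without oil or medium changes. Intact parthenotes and IVF twins will run alongside. If only the split parthenotes fail, I will try another medium before doubting my hands.

Then I will score pairs giving two, one or no blastocysts. My main order will be 40 divided by the product of diploid 2-cell yield, pair survival, the lower confidence bound for double-blastocyst yield, and imaging recovery. The evidence comes from one laboratory and the cause is unknown, so my own numbers must decide.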